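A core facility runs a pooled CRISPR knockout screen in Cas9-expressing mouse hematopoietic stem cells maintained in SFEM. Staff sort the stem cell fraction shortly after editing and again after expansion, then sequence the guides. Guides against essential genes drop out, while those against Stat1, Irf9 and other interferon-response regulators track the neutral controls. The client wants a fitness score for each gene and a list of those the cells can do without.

Guide reads accumulate in proportion to the cells carrying each guide. With exponential growth for time t, the change in a guide's log abundance relative to neutral controls is

L = t(knockout growth rate − control growth rate).

Suppose losing basal interferon signaling costs growth rate k, but the shared medium restores a fraction f through other inflammatory signals. Then

L = −kt(1 − f).

A zero score thus has two readings: k is zero, or f is near one. SFEM contains albumin and fosters differentiating, cytokine-secreting cells, making the second reading plausible. Stronger editing, like a larger drug dose, does nothing to reduce f.

To lower f, use polyvinyl alcohol (PVA) medium without albumin, which keeps inflammatory cytokines scarce. Divide each independently edited pool between the two media, sort and sequence identically, and subtract:

L(PVA) − L(SFEM) = −kt[f(SFEM) − f(PVA)].

Genes with reproducibly negative differences across guides and pools should stay off the dispensable list.

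This model extrapolates from inhibitor evidence, and its mechanism is unproven. Check it with individual knockouts, asking whether added cytokine selectively helps them in PVA.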